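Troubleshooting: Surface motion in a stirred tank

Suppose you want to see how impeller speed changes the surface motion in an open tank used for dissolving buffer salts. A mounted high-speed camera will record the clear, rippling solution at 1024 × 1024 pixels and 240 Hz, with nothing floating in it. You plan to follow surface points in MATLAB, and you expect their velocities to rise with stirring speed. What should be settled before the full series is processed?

**What to watch for.** Look for points that leap away from the visible motion, sharp velocity spikes, or very few surviving tracks.

**Why to look.** On water lacking distinct objects, Kanade-Lucas-Tomasi tracking makes large false jumps at its customary 31 × 31 window and three pyramid levels. A forward-backward error threshold of 0.25 pixels also removes most tracks. Moving to a 129 × 129 window and a single level reduces jumps at the cost of speed, and an 8-pixel threshold is usable, though not demonstrably the best.

That practical knowledge comes from MATLAB's PointTracker on uncompressed, fixed-camera video of flowing water at 512 × 512 pixels and 60 Hz. Your surface, resolution and frame rate differ, so check the settings on your tank.

**What to do.**

1. Cut a short clip and detect minimum-eigenvalue features on the liquid. Reuse these seeds in every run.
2. Track them with BlockSize at [31 31] and [129 129], each with NumPyramidLevels at 1 and 3. All four pairings are needed because the benefit could come from either window or depth.
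3. Repeat each pairing with MaxBidirectionalError at 0.25, 2 and 8.
4. Play the tracks over the video, counting survivors and visible false jumps. Confirm that points keep up with small swirls, since a large window could average away real local motion.
5. Choose the pairing that follows the visible motion with few jumps. If two do equally well, take the smaller window.
6. Choose the tightest threshold that leaves enough tracks. Loosening it only admits more of them and does not correct any.

**How to proceed.** Seed many frames, track 32 frames each way, and compute v(t) = x(t+1) − x(t). Hold the chosen settings fixed across impeller speeds, and report the result as image motion, together with your criteria for retaining tracks.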